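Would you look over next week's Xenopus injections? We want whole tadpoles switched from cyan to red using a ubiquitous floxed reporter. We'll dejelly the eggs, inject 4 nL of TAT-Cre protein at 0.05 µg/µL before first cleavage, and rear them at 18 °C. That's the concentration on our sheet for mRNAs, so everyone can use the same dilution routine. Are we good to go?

Not with that sheet, I suspect. It was written for something the egg uses to manufacture protein, and you are supplying the protein itself. With a transcript, rounds of translation build up and maintain the supply. Without one, the needle has to deliver the entire stock, so a recipe for the first can badly underestimate the second.

Your mix comes to 0.2 ng per egg. Even the much smaller zebrafish zygote shows no visible switching with 0.1 ng of TAT-Cre and mostly patchy switching with 0.5 ng, probably for this reason. I'd expect cyan or mottled tadpoles, which you might take as evidence of a poor reporter.

Zebrafish need about 1 ng, or 1 nL at 1 µg/µL, for around two thirds of carriers to come through healthy and wholly switched. Toxicity is evident at 10 ng. I can't give you the frog optimum, so make next week a titration. Try 0.5, 1, 2 and 5 ng, which in your 4 nL means 0.125, 0.25, 0.5 and 1.25 µg/µL, and keep uninjected and water-injected siblings. Look for uniform red with no cyan left. If the top group is healthy but still mottled, keep doubling, and back off when deaths or malformations clearly exceed those in the controls.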